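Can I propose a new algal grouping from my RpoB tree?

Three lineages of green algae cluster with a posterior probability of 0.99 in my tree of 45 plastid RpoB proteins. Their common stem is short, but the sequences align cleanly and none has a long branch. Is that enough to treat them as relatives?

Not yet. Slow lineages can cluster through ancestral residues when their faster relatives attract each other.

Rank divergence independently of your tree. Count unique substitutions at nearly invariant columns. Then add 100 random sequences of matching length and average composition, one per parsimony run, and see where they land. Drop branches attracting at least 5% and repeat about four times, since extremes hide moderate divergence.

If your three consistently rank slowest, the clade is indistinguishable from artifact. This lightly tested check cannot disprove it, so consult other genes.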